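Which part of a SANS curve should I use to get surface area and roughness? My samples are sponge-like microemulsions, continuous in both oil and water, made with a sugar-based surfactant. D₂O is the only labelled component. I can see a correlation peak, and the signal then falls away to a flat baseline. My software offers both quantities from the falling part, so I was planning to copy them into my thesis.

Large hydrogenous sugar headgroups can come with extra high-q scattering, so Porod fits may underestimate roughness t and overestimate area S/V. Their role is unproven without contrast variation. Before copying anything, subtract a separately determined baseline and look for a plateau in q⁴exp(q²t²)I versus q. Salt-free, charged di-rhamnolipid may show none. Also distrust areas well above 14φ(1−φ)/d, where d is the repeat distance from your peak and φ is oil volume over oil-plus-water volume. If a plateau exists, quote both numbers as apparent. Otherwise, leave out t and omit S/V or mark it as probably too high.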